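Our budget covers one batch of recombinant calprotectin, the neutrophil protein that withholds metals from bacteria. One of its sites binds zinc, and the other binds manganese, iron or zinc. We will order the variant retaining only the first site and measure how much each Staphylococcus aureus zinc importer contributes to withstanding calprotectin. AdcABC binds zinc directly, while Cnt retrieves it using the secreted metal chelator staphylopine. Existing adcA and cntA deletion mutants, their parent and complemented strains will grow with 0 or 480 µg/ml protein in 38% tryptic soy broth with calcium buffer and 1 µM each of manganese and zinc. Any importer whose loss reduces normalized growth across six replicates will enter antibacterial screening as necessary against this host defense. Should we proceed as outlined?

At about 24 kDa per heterodimer, 480 µg/ml calprotectin is 20 µM, so the variant offers roughly 20 µM of zinc sites. Diluted broth plus the supplement should contain several micromolar zinc. The remaining site binds tightly in the presence of calcium and is in excess, so inadequate capacity is unlikely to spoil the assay.

Redundancy could hide an importer's activity, since each mutant retains the other system. However, the question is whether either is necessary, and an importer that is fully covered by its partner is not. Unrelated growth defects are also handled, because normalization to untreated cultures removes baseline differences and complementation ties a phenotype to the deletion.

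The harder issue is whether necessity against the variant means necessity against calprotectin. Removing the second site halves zinc capacity and also leaves manganese and iron available. Growth depends most on whichever nutrient is limiting. With the variant, cells supplied with manganese and iron can grow faster and demand more zinc, so losing AdcABC could carry a clear cost. With the intact protein, manganese or iron shortage may cap growth first, while free zinc may fall so low that direct capture contributes little and staphylopine does most of the work. The same deletion could then cost nothing. Conversely, milder zinc competition could understate the need for Cnt. Six replicates and successful complementation would confirm either misleading result, because it would be real under the conditions tested.

The order should therefore be changed to wild-type calprotectin with both sites intact, keeping the strains, medium and replication as outlined. The deletions and their complements already identify which importer matters, so little is lost by giving up the zinc-only protein. It is uncertain whether the variant would actually change the list of targets, but the risk is substantial and could not be detected with that single batch. An importer should enter screening only if its loss impairs growth against the intact protein.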